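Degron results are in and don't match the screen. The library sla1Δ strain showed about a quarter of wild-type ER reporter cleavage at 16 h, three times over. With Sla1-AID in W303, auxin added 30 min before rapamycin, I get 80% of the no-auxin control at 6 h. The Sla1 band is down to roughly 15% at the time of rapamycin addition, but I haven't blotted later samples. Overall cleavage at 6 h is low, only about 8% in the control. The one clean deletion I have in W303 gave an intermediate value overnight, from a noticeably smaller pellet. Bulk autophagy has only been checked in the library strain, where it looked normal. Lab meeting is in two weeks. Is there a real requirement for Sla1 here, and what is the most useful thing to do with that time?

A requirement isn't established, but the degron hasn't excluded one. You're comparing about 6.4% with 8% cleavage, and residual Sla1 may suffice. The small pellet may mean death, since severe actin-patch mutants tolerate overnight rapamycin poorly. The library strain may survive through a suppressor, so spot both deletions and their parents at 25 and 37°C.

Spend the fortnight on one matched time course, run three times:

- Compare W303 wild type, the clean deletion and the degron with and without auxin, plus an auxin-treated untagged TIR1 control.
- Sample at 0, 6, 10 and 16 h, giving 2 h of auxin pretreatment and redosing midway.
- Measure cleavage, Sla1 and propidium iodide staining throughout, with GFP-Atg8 processing in parallel.

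Even acute depletion may kill overnight. If so, score an earlier step, Atg11 puncta colocalizing with Atg40 at 0 and 3 h, and measure overnight cleavage in the milder myo5Δ.

Reduced ER cleavage in viable cells with normal bulk autophagy would support a selective role. If only the library strain is defective, try complementing it with SLA1 before pursuing this further.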